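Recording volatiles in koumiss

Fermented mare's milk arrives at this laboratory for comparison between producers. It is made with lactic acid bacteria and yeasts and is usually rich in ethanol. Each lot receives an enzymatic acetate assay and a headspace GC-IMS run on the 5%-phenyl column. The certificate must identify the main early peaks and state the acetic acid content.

1. Run separate acetic acid, ethyl acetate, diacetyl and ethanol standards. The ester and diacetyl can together mimic three acid peaks, and ethanol tails interfere. Findings vary between laboratories, so check each instrument.

2. Always test an acid spike at matched pH, or a similar low-yeast milk with at least as much acid. This matters most because even 700 mg/L can escape detection.

3. If the peaks do not respond, provisionally reassign only those matching the aroma standards, noting overlaps. Certify the acid from the assay, which measures it independently.

4. Cross-check by GC-MS where available. Include m/z 43 and 45, or the strongest acid and ester ions will be lost.

5. For overlapping peaks, use a polar column or, within hardware limits, survey drift tube temperatures of 60–140 °C with 50 ppm acid and 0.1 ppm diacetyl. Adopt the lowest that separates them, possibly 120 °C, because heating increases noise.

6. Recheck the standards and an ethanol-rich koumiss afterward, since positions move. Verify ethyl acetate separately.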